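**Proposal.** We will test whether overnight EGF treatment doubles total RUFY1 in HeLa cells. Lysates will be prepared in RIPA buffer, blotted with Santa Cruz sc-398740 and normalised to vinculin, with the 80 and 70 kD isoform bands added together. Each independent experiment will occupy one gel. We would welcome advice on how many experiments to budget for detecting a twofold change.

**Review.** The number depends on what enters your measurement, and at present bands qualify by size alone. Whenever two species migrate together, the familiar one is credited with the whole signal. Protease assays suffer from this: histone H1 that has lost a tiny tail fragment to SPRTN can run with uncut H1 and be scored as intact.

In your design, anything that the antibody binds at 70 kD is scored as short RUFY1. If an unchanging bystander contributes a fraction f of the control sum, the observed fold change is (1 − f) × true fold change + f. Should f be one half, you would budget for a twofold effect while measuring a 1.5-fold one. Extra replicates would only make the wrong estimate more precise.

This applies to your antibody. In HeLa, the 70 kD band from sc-398740 withstands RUFY1 knockdown and is non-specific. Please quantify only the 80 kD band, exclude the lower one from measurement and background boxes, and replace "total RUFY1" with "long-isoform RUFY1" in the aim. Run a pilot with a knockdown lane, where the boxed signal should fall sharply. Then calculate your replicate number from the variation in the vinculin-normalised 80 kD signal.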